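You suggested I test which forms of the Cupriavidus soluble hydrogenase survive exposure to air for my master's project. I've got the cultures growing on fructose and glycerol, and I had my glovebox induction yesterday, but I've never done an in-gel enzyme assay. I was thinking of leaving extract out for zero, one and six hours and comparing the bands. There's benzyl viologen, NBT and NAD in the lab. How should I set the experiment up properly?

Your time points are sensible. Prepare soluble extract anaerobically in 50 mM potassium phosphate, pH 7, and split it into air-exposed and sealed portions at the same temperature. Stagger the starts so everything finishes together.

Run 30 to 50 µg per lane on a cold, anoxic 4 to 15% native gel, without SDS or boiling. Stain in darkness at 30 °C in hydrogen-saturated buffer with 1 mM NAD and 0.1 mM NBT, photographing regularly. Keep the staining jar sealed under 100% hydrogen, since the few percent in glovebox gas may leave some surviving forms unstained. Flush it at a vented gassing station, and have someone supervise your first hydrogen handling.

Practise on fresh extract first, including a nitrogen-only control to reveal unrelated bands. If staining is slow, about 10 µM NADH helps reactivate the enzyme.

Bands show what recovers after air exposure, so quantify total activity too, following hydrogen-dependent NADH formation at 340 nm in three independent cultures.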